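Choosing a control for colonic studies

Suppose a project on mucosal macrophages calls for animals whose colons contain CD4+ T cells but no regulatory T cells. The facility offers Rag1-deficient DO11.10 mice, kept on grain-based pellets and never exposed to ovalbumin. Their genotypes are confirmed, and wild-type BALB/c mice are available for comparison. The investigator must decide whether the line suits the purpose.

Most people would stain thymus and spleen, find virtually no Foxp3, and approve the line. Yet the Treg share of its intestinal CD4+ cells can surpass that of BALB/c, probably through local conversion by cross-reactive antigens. Purified casein diet reduces this population without eliminating it. The cells can even look thymus-derived by Helios, Neuropilin-1 and DNA demethylation.

Stain the colon itself in untreated animals on every intended diet, recording counts and percentages. Evidence is limited and varies between laboratories, so let your own colony's result decide.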